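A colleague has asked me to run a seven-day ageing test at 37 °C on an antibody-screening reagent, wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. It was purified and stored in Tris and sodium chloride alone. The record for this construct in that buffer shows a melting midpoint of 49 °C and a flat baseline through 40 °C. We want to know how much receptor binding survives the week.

Is 37 °C cool enough? I'd worry if the melting value came from one solution and the sample sat in another containing detergent. With 0.75% CHAPS, this construct's midpoint seems to drop by some 12 °C, landing right at the proposed temperature, and I'd use about 25 °C instead. Detergent effects are inconsistent between proteins and can go either way, so adding one would call for fresh melting curves with and without it.

This batch contains only Tris and salt, however, and the recorded curve matches both construct and buffer. There is no detergent shift to allow for. The requested hold is twelve degrees under the midpoint and lies on the flat baseline, so I'll go ahead at 37 °C.

I'll dispense sealed aliquots, put the reference set at −70 °C and collect warm samples on days 0, 1, 3 and 7. Each will be assayed at the same concentration as its reference, and I'll report the percentage of binding remaining at each time.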